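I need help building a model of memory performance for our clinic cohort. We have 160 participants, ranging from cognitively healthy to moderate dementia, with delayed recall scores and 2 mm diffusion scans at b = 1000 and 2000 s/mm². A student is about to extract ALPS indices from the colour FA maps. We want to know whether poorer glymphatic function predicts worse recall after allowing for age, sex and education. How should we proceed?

Settle region placement first, because the regression inherits its errors. Voxels with convincing colour and normal FA can contain left–right fibres that increase Dxx. In a simple model, measured ALPS = true ALPS + f × (r − true ALPS), where f is the crossing fraction in both regions and r is those fibres' axial-to-radial diffusivity ratio. With f = 0.05 and r = 4, a true 1.20 reads as 1.34. If those fibres degenerate in dementia, their loss could itself link ALPS to recall.

1. Fit tensors to the b = 1000 data and calculate λ2/λ3, the middle eigenvalue divided by the smallest.
2. Make a copy of each colour map with voxels above 1.8 set to black. Pilot this empirical threshold, checking that it removes known crossings and preserves coherent tracts, then lock it.
3. Hide all participant information from the student. Using both maps, select the slice at the lateral ventricle bodies that best separates blue projection from green association fibres.
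4. On the darkened copy, position a 2 × 2 voxel region in each band bilaterally. Shift any that include black voxels or lesions.
5. Consider using both shells to inspect fibre orientation distributions for secondary left–right peaks, although this addition is untested.
6. Calculate ALPS = (Dxx,proj + Dxx,assoc) / (Dyy,proj + Dzz,assoc).
7. Repeat placement independently on the ordinary map. Expect the adjusted values to be lower and usually less scattered.
8. Regress recall on each index separately, with your covariates, and present both models. A slope that weakens after adjustment may partly reflect fibre architecture.

Word your conclusion cautiously. Sparse crossings and those shallower than about 50° escape the mask. Because λ2/λ3 resembles ALPS, some reduction is automatic, and real perivascular signal may be lost. Support for the adjustment is thin, and neither index is a validated measure of glymphatic function.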